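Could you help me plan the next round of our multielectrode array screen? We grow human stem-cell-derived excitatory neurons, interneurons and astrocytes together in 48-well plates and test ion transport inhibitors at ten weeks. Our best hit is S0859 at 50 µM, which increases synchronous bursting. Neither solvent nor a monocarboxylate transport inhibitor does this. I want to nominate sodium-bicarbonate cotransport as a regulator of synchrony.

Hold the nomination until you have patched some sister cultures. Your hit can shut down postsynaptic GABA-A responses in minutes while glutamatergic transmission continues, and an array cannot tell that disinhibition from a transport effect. Neither of your controls addresses it. Evidence for the block is sparse, so establish whether it occurs in your human cells.

Record whole-cell responses to isoguvacine in tetrodotoxin, using fixed chloride and strongly buffered pH. Sample several voltages at baseline, after the exposure used in the screen, and after washing. Obtain conductance from I = g(V − E_GABA), then calculate the blocked fraction as 1 − g_drug/g_baseline, with solvent-treated cells showing rundown. If there is a block, add array wells with enough gabazine to equal it. Similar synchrony there means receptor inhibition could account for the hit.

The deciding wells are those with transporter knockdown, verified by slower pH recovery. Nominate the target if they reproduce the bursting while retaining GABA-A conductance. Meanwhile, list the compound as active with both mechanisms open.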